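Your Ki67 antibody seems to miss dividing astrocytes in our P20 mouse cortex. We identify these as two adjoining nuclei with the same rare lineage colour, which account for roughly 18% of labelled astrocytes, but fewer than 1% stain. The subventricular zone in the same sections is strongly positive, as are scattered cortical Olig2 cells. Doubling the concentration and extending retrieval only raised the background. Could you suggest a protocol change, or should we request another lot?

I wouldn't change the protocol or lot yet, because the antibody is probably right. Your positive subventricular zone and cortical Olig2 cells show that it works in these sections, and under 1% is plausible for P20 astrocytes, which do most of their dividing in the first two postnatal weeks.

Two adjoining nuclei sharing a rare colour suggest common ancestry, but don't tell you when the division happened. Sister astrocytes move apart less as the cortex matures, and some appear to stay side by side, whereas Ki67 disappears soon after cell cycle exit. Pairs therefore remain common after division has almost stopped. Your 18% is unsurprising at this age and most likely reflects earlier divisions.

Return to your original dilution and retrieval, and stain P5 to P7 cortex alongside P20, with Sox9 or Aldh1l1 to help identify astrocytes. You should see considerably more Ki67-positive astrocytes in the younger tissue, but probably a similar fraction in pairs. Meanwhile, check some existing pairs through the z-stack to confirm that both nuclei belong to labelled astrocytes.

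For a direct test, give EdU daily from P17 to P19 in one group and from P4 to P7 in another, collecting both at P20. I would expect labelled pairs mainly in the early group. If no animals are available, try MCM2 on spare sections. Another Ki67 clone or lot would only be worth trying if independent markers showed many cycling astrocytes that this one misses.

For now, report these as same-colour pairs, with Ki67 as your separate measure of proliferation.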